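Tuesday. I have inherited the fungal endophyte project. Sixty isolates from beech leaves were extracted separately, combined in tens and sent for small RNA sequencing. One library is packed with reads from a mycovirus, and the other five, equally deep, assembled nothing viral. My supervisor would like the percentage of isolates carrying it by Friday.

Could I argue that a tenth of that big signal would have shown up anywhere? Only if carriers yield similar amounts. Yield depends on virus load and silencing, and in plants even wholly infected pools can look blank. I don't know how often fungi do this, so I must check.

I'll run controlled RT-PCR on all six pools, sequence the bands, then test each isolate wherever a pool amplifies. I'll report carriers over isolates tested, with a binomial interval. Meanwhile, those five libraries go down as "number infected undetermined."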